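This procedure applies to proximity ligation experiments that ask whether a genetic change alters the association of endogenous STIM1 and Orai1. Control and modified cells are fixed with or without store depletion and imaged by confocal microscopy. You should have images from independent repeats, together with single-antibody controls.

Store depletion clusters these proteins, so spots may enlarge while counts stay flat.

1. Keep amplification time and threshold constant within each experiment, because both affect size.
2. Record count, total area, mean spot area (total area divided by count) and integrated intensity per cell, leaving large spots unsplit, because counting alone can miss the response.
3. Compare these in your own depleted and resting controls, since labs obtain different results for untested reasons.
4. Adopt the measure that separates them most reproducibly before examining modified cells, so the outcome cannot steer your choice.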